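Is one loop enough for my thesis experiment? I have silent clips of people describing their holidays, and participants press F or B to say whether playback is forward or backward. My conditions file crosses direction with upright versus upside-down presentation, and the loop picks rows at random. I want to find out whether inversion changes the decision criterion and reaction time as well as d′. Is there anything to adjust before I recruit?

Best answer: Use two loops, one for each orientation, separated by a break. Give half your participants each order, and keep directions balanced and randomized inside both loops.

A single loop can itself create criterion and timing differences. People seem to treat being upright as a reason to press F, and orientation changes seem to slow inverted trials most. Separate blocks should reduce those differences while preserving the upright d′ advantage.

That explanation is tentative. You can check the design's effect by randomizing participants between equally long one-loop and two-loop versions and comparing their inversion effects.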